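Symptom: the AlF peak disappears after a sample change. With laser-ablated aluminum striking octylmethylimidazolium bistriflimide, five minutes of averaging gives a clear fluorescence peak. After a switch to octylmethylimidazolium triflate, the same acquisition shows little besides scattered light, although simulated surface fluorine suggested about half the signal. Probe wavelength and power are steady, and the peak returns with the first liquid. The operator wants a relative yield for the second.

Likely cause: Triflate is a poor AlF producer. Yield depends strongly on the anion, even when both carry CF₃ groups, so exposure is an unreliable forecast.

Remedy: Replan for a signal ratio r of 0.07–0.10. With background dominating, equal signal-to-noise takes 1/r² times the reference duration, or about 100–200 times. If signal shot noise becomes dominant, use 1/r. Raise the fluence and alternate both liquids at that setting to measure your own ratio, since this range comes from one apparatus. Establish a fresh ratio whenever the anion changes.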